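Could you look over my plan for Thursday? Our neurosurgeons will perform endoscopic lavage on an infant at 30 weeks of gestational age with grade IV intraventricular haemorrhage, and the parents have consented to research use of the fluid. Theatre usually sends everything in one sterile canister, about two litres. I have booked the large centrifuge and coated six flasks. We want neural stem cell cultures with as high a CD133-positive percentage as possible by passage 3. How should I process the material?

Spinning down the whole canister is the natural way to save every cell, but it mixes your best material with much poorer washings. Cultures from lavage tend to have less than half the CD133-positive fraction of those from undiluted cerebrospinal fluid, even after three passages. Your plan therefore starts in theatre.

1. Ask the surgeon to draw the bloody fluid into a 50 mL syringe on the outflow channel, with minimal suction, before any Ringer's solution enters.
2. Have it capped and labelled, and promptly spin it alone at 370 × g for 10 minutes.
3. Resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF.
4. Plate on Matrigel, red cells included, and change the medium at 24–48 hours.
5. Reseed at 12,000 cells/cm² when passaging. Expect roughly 60% CD133-positive cells at passage 3, with wide donor variation.

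The evidence is limited, so grow any backup lavage in separate flasks and compare the two at the same passage.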